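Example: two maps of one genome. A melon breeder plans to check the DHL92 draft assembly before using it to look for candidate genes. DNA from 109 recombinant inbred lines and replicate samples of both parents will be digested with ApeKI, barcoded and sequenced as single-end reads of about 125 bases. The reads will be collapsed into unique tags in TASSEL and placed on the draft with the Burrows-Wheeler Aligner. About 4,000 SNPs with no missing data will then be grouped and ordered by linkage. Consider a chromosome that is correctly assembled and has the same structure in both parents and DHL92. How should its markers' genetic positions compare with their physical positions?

Your two coordinates come from different measurements. Physical position records where a tag aligns on the draft, while genetic position reflects how often parental alleles were separated in your lines. Because you order markers by linkage, agreement is not built in. A wrongly placed or inverted scaffold would show as a displaced or reversed block, provided it spans enough crossovers.

Could a correct chromosome give that signal too? A short tag from a duplicated sequence can align to the wrong copy, and a genotyping error can shift a marker locally. To mimic a misassembly, though, several neighbouring markers would have to move together. With unique alignments and SNPs called in every line, you should mostly see isolated strays. Collapsed paralogues also tend to reveal themselves through excess heterozygosity in inbred material.

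The other limit is resolution. You have roughly 330 markers per chromosome, and 109 lines supply perhaps 200 to 300 breakpoints along it, with one recombinant line corresponding to about 0.5 cM. Many markers will therefore tie, and their order within a tie means nothing. This is most pronounced around the centromere, where recombination is low and methylation-sensitive ApeKI also gives fewer markers. An assembly error could hide there, but this would not make a correct chromosome look rearranged.

You should see the two maps in essentially the same order, with genetic position rising steadily with physical position, or falling throughout if the linkage group happens to be oriented backwards. The relationship will not be proportional. Plotting cM against Mb should give steeper stretches in the gene-rich arms and a plateau around the centromere, which need not lie in the middle. Expect small steps, minor local swaps and the odd outlier, but no well-supported reversed or displaced blocks.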